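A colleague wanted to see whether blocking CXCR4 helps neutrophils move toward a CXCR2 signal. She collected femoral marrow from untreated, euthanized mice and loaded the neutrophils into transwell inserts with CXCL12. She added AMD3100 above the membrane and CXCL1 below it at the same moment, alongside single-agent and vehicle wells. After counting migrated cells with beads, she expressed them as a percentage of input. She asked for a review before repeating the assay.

Her procedure is appropriate. This reagent pair deserves a second look when it is injected into living mice, where simultaneous AMD3100 at 5 mg/kg and intravenous CXCL1 at 40 µg/kg can kill quickly. There, the default is to delay CXCL1 until 20 minutes after AMD3100. That warning rests on little evidence and labs do not all agree, so anyone moving into animals should check the delayed schedule in a small, continuously observed pilot.

Here the cells were isolated before they met either reagent. No animal is exposed, and she has no reason to import a waiting period into a plate assay.

She should repeat it with simultaneous addition, keeping vehicle concentration, input cell number and incubation time equal across wells. Percent migration remains 100 times the number of cells recovered below, divided by the number loaded. She should average replicate wells within each donor, treat donors as the biological replicates, and keep her routine viability check. Comparing the combination with CXCL1 alone then answers her question.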